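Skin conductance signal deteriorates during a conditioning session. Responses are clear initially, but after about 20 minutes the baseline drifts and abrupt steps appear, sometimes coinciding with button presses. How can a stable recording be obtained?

The likeliest cause is electrode contact loosening with sweat, so that movement produces steps. Once they appear, wiggle each lead, then have the participant press the button, to see which reproduces them.

- Use fresh Ag/AgCl electrodes with isotonic gel (0.5% saline), since dried or ECG gel can cause drift.
- Attach them to the palm of the nonresponding hand, rinsed with water and dried, and wait 10 minutes.
- Tape over them lightly, anchor the leads at the wrist, and support the arm away from the button box.
- Keep the room around 23°C.

Pilot for a full session. If steps persist, substitute a 100 kΩ resistor, which should read a steady 10 µS unless the cable or amplifier is faulty. Slow drift alone is normal, but exclude trials containing steps before filtering.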